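A binding assay counts accessible sites, so a molecule whose site is covered goes uncounted.

Microscopists meet this when an antibody against a protein's precursor misses vesicles that a general antibody stains. They infer cleaved protein, yet the mismatch persists in cells where none is detectable. A fold or partner may be hiding the precursor's site.

On blots, one antibody finds the protein α2δ1 associated with just one receptor subunit, while an antibody against its end finds it with several. Sugars possibly mask the first site. In each case, repeating the measurement would only reproduce the misleading negative.

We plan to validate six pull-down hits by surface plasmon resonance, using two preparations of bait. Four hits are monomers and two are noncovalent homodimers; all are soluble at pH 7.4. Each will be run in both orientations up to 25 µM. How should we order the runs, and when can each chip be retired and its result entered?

For two candidates, every scheduled run leaves the same surface concealed. Our bait corresponds to the antibody that misses its target, and the second subunit to the suspected cover. If bait captured free subunits in lysate, replicates would agree on a false rejection.

A homodimer can be negative both ways and still bind as a monomer, probably at its interface. Changing probes would change our question, so we must expose the site. Keep the dimer chips until this sequence is complete:

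1. Amine-couple at low density with light activation, and record the immobilized response.
2. Finish all intact replicates first, without acidic regeneration.
3. If both orientations are negative, try 10 mM glycine on the candidate surface for 30–60 seconds, stepping from pH 3 toward pH 2.
4. Confirm in running buffer that the response has halved.
5. Reinject bait at 0.05–25 µM. Include an unrelated analyte and an unrelated acid-treated surface.
6. Enter "keep" for specific, concentration-dependent binding, "drop" if the verified monomer is also negative, and "unresolved" if dissociation wasn't verified.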